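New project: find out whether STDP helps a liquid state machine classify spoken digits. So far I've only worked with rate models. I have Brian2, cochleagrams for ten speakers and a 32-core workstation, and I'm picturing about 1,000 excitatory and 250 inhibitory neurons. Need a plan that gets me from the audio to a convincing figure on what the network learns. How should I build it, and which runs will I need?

Use conductance-based integrate-and-fire neurons with 10% connectivity. Convert each cochleagram channel to Poisson spikes driving a random 5% of cells. With plasticity off, tune for 5 to 20 Hz without population bursts. Then add bounded excitatory-to-excitatory STDP (20 ms windows, steps around 1% of maximum weight), normalising each cell's total input to prevent runaway.

Train, freeze the weights, and fit regularised logistic regression to spike counts in five time bins, resetting between utterances. Hold each speaker out of both STDP and readout training.

Run ten seeds, one per core, comparing static weights, STDP, learned weights shuffled within each postsynaptic cell, and STDP on time-scrambled input. Match firing rates, and decode the cochleagrams directly as a baseline. Check for bursts, since shuffling can destabilise activity and exaggerate the wiring's importance. If training shifts the excitation/inhibition balance, add an untrained network scaled to that final balance, which alone may improve decoding.

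Plot paired accuracies beside learning curves and weights sorted by digit preference. Beating all the controls supports learning of speech structure.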